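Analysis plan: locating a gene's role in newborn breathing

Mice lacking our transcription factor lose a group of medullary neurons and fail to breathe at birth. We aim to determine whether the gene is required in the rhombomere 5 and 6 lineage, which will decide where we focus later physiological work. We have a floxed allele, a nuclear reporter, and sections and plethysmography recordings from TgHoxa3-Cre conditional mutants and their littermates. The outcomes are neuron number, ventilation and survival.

The obvious analysis would compare these mutants with littermates and dismiss r5/r6 if they breathe normally. However, TgHoxa3-Cre leaves the gene intact in caudal r6, where spared neurons could sustain breathing. Our primary comparison will therefore use MafB-Cre, which covers r5 and all of r6.

1. We will cross both drivers and Egr2-Cre separately to our reporter, then measure their caudal limits at E11.5 against the Egr2-Cre r5 stripe. Existing boundary evidence is slight, and efficient deletion in r5 cannot validate r6 coverage.

2. In animals with normal gene function, we will calculate the proportion of marker-positive neurons carrying the reporter and check for late Cre expression.

3. We will compare each driver's conditional mutants with their littermates on all three outcomes.

4. Defects with all drivers will implicate r5. Defects with both broader drivers only will implicate rostral r6. Defects unique to MafB-Cre will suggest caudal r6, provided the tracing agrees and expression in microglia or differentiated neurons does not explain them.

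We will redirect work away from r5/r6 only if MafB-Cre mutants are unaffected despite verified coverage and deletion.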